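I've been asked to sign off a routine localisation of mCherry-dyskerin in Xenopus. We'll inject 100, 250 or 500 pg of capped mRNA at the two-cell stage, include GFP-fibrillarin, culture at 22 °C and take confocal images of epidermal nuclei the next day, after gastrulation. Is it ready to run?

We're judging where a core subunit lives from an added copy. That can fail when the destination was completed beforehand and its occupants rarely leave. It is probably why tagged dyskerin and Nop10 don't detectably accumulate in the nucleoli of full-grown oocytes, while Gar1 and Nhp2 do.

Such exclusion needs nucleoli that predate the fusion, however, and a two-cell embryo has none. Ours will form with tagged protein already available, and dyskerin does accumulate under those conditions.

The plan can run as written. I'll take the lowest clearly visible dose, outline nucleoli with fibrillarin, and divide background-subtracted nucleolar mCherry intensity by that of the nucleoplasm, reading a ratio clearly above one as enrichment.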